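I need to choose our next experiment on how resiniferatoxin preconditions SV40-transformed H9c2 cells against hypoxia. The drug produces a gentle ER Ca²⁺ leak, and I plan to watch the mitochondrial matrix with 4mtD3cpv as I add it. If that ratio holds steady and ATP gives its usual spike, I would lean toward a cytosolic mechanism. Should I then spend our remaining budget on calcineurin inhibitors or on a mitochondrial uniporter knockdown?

That trace cannot choose for you. In your cells, 4mtD3cpv can pass the ATP check and stay silent during a leak that raises the mito-R-GECO1 signal. Repeat the addition with mito-R-GECO1 on sister coverslips, alongside time-matched vehicle and a matrix pH control. Its extra signal probably comes from better sensitivity, though pH may contribute. A rise beyond drift that pH cannot explain justifies the knockdown. If both probes see only ATP, even after you verify ER release and titrate the dose, start with the cytosolic pathway.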